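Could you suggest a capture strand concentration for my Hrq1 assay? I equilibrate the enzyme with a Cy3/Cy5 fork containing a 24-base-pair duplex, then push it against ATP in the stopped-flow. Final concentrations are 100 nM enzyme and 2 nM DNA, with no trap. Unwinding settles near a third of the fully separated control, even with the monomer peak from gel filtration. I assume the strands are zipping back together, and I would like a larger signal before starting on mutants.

Traces like yours come from repeated rounds of binding and unwinding by enzyme that met DNA before it saw ATP. For Hrq1, that history can roughly halve the plateau, even with pure monomer. Hold off on the capture strand, which could also sequester enzyme.

First, incubate Hrq1 with ATP and magnesium for five minutes at 37 °C, then push it against the fork. Keep your final enzyme and DNA concentrations, with 2 mM ATP and 10 mM magnesium after mixing. Repeat your present arrangement that day with matching concentrations and timing.

Next, fit both sets to F(t) = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)], using one term if that suffices. A larger A1 + A2 with ATP first means your protocol was limiting the yield, provided ATPase-dead Hrq1 shows no such increase.

Pursue reannealing if the two arrangements agree or a shortfall remains. Why early ATP helps is unsettled, so simply report each yield with its mixing order, fork and multiple-turnover conditions.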